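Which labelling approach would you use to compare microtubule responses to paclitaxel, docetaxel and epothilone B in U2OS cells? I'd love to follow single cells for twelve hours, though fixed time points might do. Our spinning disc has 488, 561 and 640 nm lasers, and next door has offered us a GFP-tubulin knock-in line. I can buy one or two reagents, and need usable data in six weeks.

I'd use the GFP-tubulin knock-in and image live. Avoid SiR-tubulin and other taxane-based probes, because all three drugs compete for their binding site, and the probes can stabilise microtubules themselves.

Buy SPY650-DNA for tracking nuclei and timing mitosis, and use the lowest workable concentration. On glass at 37 °C with CO2, try a 60x objective, five to seven planes 1 µm apart, and 100 to 200 ms exposures at low power every five to ten minutes. Record a baseline, then add drug, starting with a range of 1 to 100 nM and matched DMSO. Check that vehicle controls divide normally throughout the twelve hours. Score bundling, multipolar spindles and time in mitosis. Measuring microtubule growth needs separate short movies at one frame every two seconds.

Make your second purchase a directly conjugated anti-alpha-tubulin antibody, such as DM1A. If the GFP is too dim, or you need many doses, fix at 0, 2, 6 and 12 hours in methanol at minus 20 °C for five minutes. Staining parental U2OS alongside also checks whether the tag alters the response. It may well be harmless, but include all three drugs, since a match on one does not guarantee a match on the others.

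Get the cells now and confirm that they are U2OS and mycoplasma-free. That leaves two weeks for piloting, three for independent repeats and one for analysis.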